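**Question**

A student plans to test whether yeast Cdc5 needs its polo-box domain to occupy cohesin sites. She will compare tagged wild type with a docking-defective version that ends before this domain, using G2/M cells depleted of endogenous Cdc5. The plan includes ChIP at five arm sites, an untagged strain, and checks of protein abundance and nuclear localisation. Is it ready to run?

**Model answer**

A disabled protein is serving as the zero, so we should ask whether it could still do the job. Small disabling changes often leave some activity, making that activity seem unnecessary. Cdc5's phosphate-pincer mutant, H641A/K643M, keeps about 50–70% of its cohesin-site signal, and point mutants must alter the peptide-binding cleft to abolish docking.

Residual docking, however, requires a docking surface. Her protein ends before the domain begins, so it has neither pincer nor cleft. Any signal above background could not come from its own weakened polo-box, and her controls already address a scarce or misplaced protein.

The plan is ready. She should run the ChIP as written, subtract the untagged value at each site, and report the truncated protein's signal as a fraction of wild type.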